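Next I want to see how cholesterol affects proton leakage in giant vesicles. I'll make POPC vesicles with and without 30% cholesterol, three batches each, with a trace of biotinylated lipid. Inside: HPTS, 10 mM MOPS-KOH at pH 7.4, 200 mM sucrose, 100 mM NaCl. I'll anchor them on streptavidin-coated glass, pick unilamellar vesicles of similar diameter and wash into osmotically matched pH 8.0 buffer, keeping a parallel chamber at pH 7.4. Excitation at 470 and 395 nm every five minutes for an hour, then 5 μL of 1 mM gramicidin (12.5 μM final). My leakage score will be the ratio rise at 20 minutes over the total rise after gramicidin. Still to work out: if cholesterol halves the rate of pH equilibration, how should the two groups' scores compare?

Proton efflux moves charge, so it needs a counter-ion. Without one, a small loss of protons would build a voltage that stalls further leakage, and even a protonophore could give an incomplete endpoint. That would spoil my denominator if it differed between compositions. Gramicidin, however, conducts Na⁺ and K⁺ as well as protons. With the outside buffer matched in salt, Na⁺ can replace the few millimolar protons released by MOPS while barely changing the 100 mM pool. The dose is a large excess, so both groups should reach pH 8.0 and give the same endpoint. Before gramicidin, any counter-ion limitation is already part of the equilibration rate I am comparing.

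The cholesterol vesicles should therefore score lower. Treating equilibration as a single exponential and the HPTS ratio as roughly linear over this narrow range, the score is 1 − exp(−kt), with t equal to 20 minutes. If POPC scores S, halving k gives 1 − √(1 − S). As rough examples, 0.20 becomes 0.11, 0.50 becomes 0.29 and 0.75 becomes 0.50.

So I expect about half the POPC score when leakage is modest, with the ratio of scores moving towards one as POPC nears completion. Similar diameters and identical buffering make the comparison fair, and the pH 7.4 chamber tracks drift. I'll compare batch means and use the hour-long traces to fit k, which should show the twofold difference directly.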